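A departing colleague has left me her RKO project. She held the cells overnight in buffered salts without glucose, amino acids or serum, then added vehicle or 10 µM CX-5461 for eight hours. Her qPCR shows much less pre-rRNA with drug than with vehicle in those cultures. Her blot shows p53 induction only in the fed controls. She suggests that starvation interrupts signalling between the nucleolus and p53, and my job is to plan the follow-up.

A hasty verdict of "too little drug" would send me after the wrong step. That explanation belongs to glutamine-deprived cultures in which neither readout moves. There, 1 µM can fail to deplete pre-rRNA despite continued uL5 and uL18 synthesis, and about 10 µM can bring back both responses.

Her pre-rRNA has already fallen against the starved vehicle. The drug is therefore acting in this medium, and looking downstream is right. With all those nutrients gone, suppressed translation is the likely explanation, though I still have to test it.

1. I will keep her dose, preconditioning for about 16 hours and treating for eight, with a vehicle for each medium. The main samples will get no fresh nutrients before harvest, since restoring glutamine can induce p53.

2. I will collect RNA and protein together, so that every p53 measurement has a matching qPCR value for the 5′ external transcribed spacer.

3. I will assess translation with a short puromycin pulse in sister wells. Other wells will receive an MDM2 inhibitor to show whether p53 can accumulate at all.

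4. I will deliberately return glutamine to a separate set and see whether translation and p53 recover together.

5. I will label nascent RNA before making any statement about transcription rates. Abundance is synthesis rate multiplied by lifetime, and total starvation makes pre-rRNA last roughly two to three times longer. If I need the half-life, I will add 20 µM actinomycin D, sample over an hour, and fit ln(abundance) against time. A slope of −k gives a half-life of ln(2)/k.

6. Wherever p53 returns, I will measure γH2AX, test dependence on uL5 and uL18 by knockdown, and compare separately titrated BMH-21, because CX-5461 also targets topoisomerase II.

I can begin the downstream work as she proposed.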